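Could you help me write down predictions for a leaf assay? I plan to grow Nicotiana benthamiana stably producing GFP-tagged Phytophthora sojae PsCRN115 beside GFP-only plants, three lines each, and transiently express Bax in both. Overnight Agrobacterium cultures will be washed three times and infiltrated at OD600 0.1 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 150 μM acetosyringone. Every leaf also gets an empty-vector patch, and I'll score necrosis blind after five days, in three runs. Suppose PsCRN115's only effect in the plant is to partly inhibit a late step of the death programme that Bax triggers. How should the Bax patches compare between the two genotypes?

What I would be scoring is tissue collapse, which depends on how many cells receive the Bax construct, how much Bax they make, and how readily they complete the death programme. Partly inhibiting a late step should leave initiation intact while making collapse slower or less complete.

I wonder first whether the PsCRN115 plants could simply accumulate less Bax, since a smaller dose would also give a milder patch. That would require a substantial drop in delivery, expression or stability across three independent lines. Under your supposition, PsCRN115 does none of those things, and insertion effects are unlikely to do so three times over. A Bax immunoblot before collapse would help if you later wanted to infer the mechanism from the phenotype, but this possibility doesn't alter the prediction.

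Could something else produce or hide the necrosis? Washed Agrobacterium at OD600 0.1 in that buffer normally causes little more than faint yellowing in N. benthamiana, and the empty-vector patches would expose any injury. A very strong Bax stimulus could let partly protected tissue catch up by day five. However, the inoculum is modest and five days is an ordinary scoring time, so I would expect this to narrow the gap more readily than erase it. Photographs on days three and four would capture any delay. If PsCRN115 had no effect, Bax patches should develop alike in both genotypes.

I would therefore predict clear, largely confluent necrosis in the GFP-only Bax patches, and weaker, patchier or later necrosis in the GFP-PsCRN115 patches, with fewer sites fully collapsed at five days. Some death should remain because the inhibition is partial. The direction should hold across the three lines, although its size may follow expression level. Early Bax abundance should be similar between genotypes, and empty-vector patches should stay free of necrosis in both.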